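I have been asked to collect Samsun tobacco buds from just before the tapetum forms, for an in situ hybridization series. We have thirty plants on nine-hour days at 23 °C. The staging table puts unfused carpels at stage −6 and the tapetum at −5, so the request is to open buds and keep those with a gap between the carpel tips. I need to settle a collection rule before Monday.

I should section a pilot series, score carpels and anthers separately in each bud, and set my cutoff by pistil length. Carpels close slowly, and under short days the inner tapetum appears roughly two days before they fuse. Keeping every bud with a gap would fill my early sample with anthers that already have a tapetum.

For each bud I will record inner tapetum, outer tapetum and fusion in separate columns. I must judge fusion in sections, since tips can look joined while their epidermises remain distinct. I will also measure pistils shorter than 3 mm in sections.

Then I will plot each feature against pistil length, keeping the buds that fit two stages, because those expose unreliable markers. Any carpel shape found both before and after the inner tapetum appears is useless for my purpose.

I expect nearly meeting tips to be too late, so the pilot must reach back to carpels just beginning to arch. That expectation rests on limited evidence from one cultivar, and my own Samsun sections will decide the cutoff.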